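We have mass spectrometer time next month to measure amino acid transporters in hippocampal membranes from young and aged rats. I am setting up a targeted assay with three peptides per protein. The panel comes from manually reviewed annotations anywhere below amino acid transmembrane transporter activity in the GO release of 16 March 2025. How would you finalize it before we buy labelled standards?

Your panel may include AMPA and NMDA receptors, whose changes with age you would misread as altered transporter abundance. That release wrongly makes glutamate-gated ion channels (GO:0004970) a subtype of your starting term. Manual review of protein annotations cannot repair an error in the hierarchy.

Go through the descendant terms behind your targets and require each definition to describe amino acids as cargo. Cut out the channel branch and any others that are misplaced. Regenerate the panel from direct annotations to the retained terms, and buy standards for that list.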